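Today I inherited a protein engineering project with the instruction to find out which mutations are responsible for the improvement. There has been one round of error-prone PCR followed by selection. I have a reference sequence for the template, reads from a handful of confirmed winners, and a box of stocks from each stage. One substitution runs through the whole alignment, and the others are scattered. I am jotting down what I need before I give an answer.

My instinct is to credit the universal substitution, but that assumes it was uncommon going in, and nothing I have measures that. The reference describes the bulk template. A minority molecule could have been favored by chance during PCR or cloning and founded most of the library. Its offspring would have scattered extra mutations too, so the variety in my alignment is no evidence of separate origins.

What I need is the starting frequency, f, since a useless change reaches all k winners with probability f^k. I will find the stock from before selection, grow it with selection for the plasmid alone, and send four arbitrary colonies for sequencing. That gives me a 94% chance of catching something carried by half the library, although I could easily miss something rarer.

Should the substitution appear there, I will label it probable background and concentrate on the scattered changes. Should the stock prove unusable, I will report its effect as unknown and say that I suspect background. My final answer will come from individual mutants, including the shared one, rebuilt in a clean, verified parent and assayed against it.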